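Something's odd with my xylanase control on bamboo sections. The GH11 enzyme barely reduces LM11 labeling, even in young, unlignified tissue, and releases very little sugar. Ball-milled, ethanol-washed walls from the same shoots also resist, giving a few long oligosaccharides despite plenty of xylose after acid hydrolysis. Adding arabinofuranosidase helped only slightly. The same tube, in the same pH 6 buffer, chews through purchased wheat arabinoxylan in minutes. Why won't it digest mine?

Your bamboo xylan is most likely protected by acetyl groups. GH11 enzymes need a run of unsubstituted xylose residues, and native bamboo xylan is substantially acetylated even before lignification. Milling and ethanol washing leave those esters intact, whereas purchased wheat arabinoxylan has few or none. The long oligosaccharides fit an enzyme finding only occasional places to cut.

I would work through the causes in this order:

1. Acetylation is the quickest to test. Treat 5 mg of milled walls with 0.5 mL of 0.1 M NaOH for an hour at room temperature, neutralize, bring to pH 6, and digest overnight in the same tube so that you keep any dissolved xylan. Compare reducing sugar with untreated walls and an alkali-treated sample without enzyme. Run wheat arabinoxylan at the same salt concentration too. A large jump implicates esters, and rescue by acetyl xylan esterase pins it on acetate.

2. Ferulate esters and cross-links may contribute, since they occur in young grass walls and also obstruct arabinofuranosidase. Suspect them if alkali works much better than acetyl esterase. Add feruloyl esterase, or treat the powder with 1 M NaOH overnight.

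3. Arabinose and glucuronic acid side chains may limit what remains. Retry arabinofuranosidase after alkali, or switch to a GH10 xylanase, which tolerates more substitution.

For sections, start with 0.1 M sodium carbonate for two hours, moving to 0.1 M NaOH for 30 to 60 minutes if needed. Rinse thoroughly back to pH 6, then digest for two hours to overnight. Use adhesive slides, since alkali lifts sections.

Judge the result against a section given alkali followed by buffer alone, because alkali itself can increase LM11 binding or extract xylan. If mature, lignified fibers still resist, preincubating LM11 with soluble xylan at about 1 mg/mL gives you a fallback specificity control.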